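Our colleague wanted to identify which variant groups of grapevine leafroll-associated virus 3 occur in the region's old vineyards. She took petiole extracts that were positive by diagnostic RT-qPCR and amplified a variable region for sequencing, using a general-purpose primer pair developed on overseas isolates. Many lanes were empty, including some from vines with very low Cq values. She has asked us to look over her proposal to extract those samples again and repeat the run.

A low screening Cq shows that viral RNA is plentiful, but says nothing about whether different primers can bind it. Local variants may mismatch the overseas pair, in which case fresh extracts will fail too. She should first amplify another viral region from the strong failures. If that works, she should align regional sequences by variant group, design a closely matching pair for each across roughly 200 distinguishing bases, and combine them in one reaction. Mismatch remains an inference, so she should try the mixture on known representatives of every group.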